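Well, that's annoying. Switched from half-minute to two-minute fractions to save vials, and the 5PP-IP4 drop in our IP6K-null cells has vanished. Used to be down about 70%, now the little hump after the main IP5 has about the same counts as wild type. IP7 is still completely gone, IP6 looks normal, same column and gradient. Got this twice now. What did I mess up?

Most likely the wider fractions are pooling two small peaks that move in opposite directions. Just ahead of 5PP-IP4 is a minor IP5, I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5. It can rise in IP6K-null cells as 5PP-IP4 falls, so their sum can look like wild type. A two-minute vial can also catch the main IP5 tail. IP7 is still gone, so the cells are behaving as expected.

The quickest check costs nothing. Take your old half-minute data and add the fractions in groups of four, trying all four starting positions, since it matters where the vial boundaries fall. Integrate the hump as you do now. If the 70% drop shrinks or disappears, you have your explanation. Look at the old null traces too, to see whether the earlier minor peak rises in your line.

For the next run, go back to half-minute fractions from about two minutes before IP5 until IP6 begins, and integrate the two minor peaks separately. Save vials by sending the early trace to radioactive waste if you don't use it, and by collecting one- or two-minute fractions where peaks are well separated. If the collector can't change intervals, collect half-minute fractions throughout and pool the uncritical ones before adding cocktail. Run wild type and null together, with the same integration rule and normalization. Expect a remnant at the 5PP-IP4 position, like your old 30%. It is probably a co-eluting species, so report it as unidentified.

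If the regrouped data still show a clear drop, check that you are assigning the right hump, since the real 5PP-IP4 may now be spread across neighboring vials. Compare elution times with the old traces and, if needed, run standards for both peaks. IP6K1 makes 5PP-IP4 from labeled I(1,3,4,5,6)P5 with an ATP-regenerating system, and I(2,3,4,5,6)P5 from labeled IP6 with ADP. Should fine fractions still leave an overlap, flatten the gradient through that region.

Also look for cloudiness or layers in the vials. Each now holds four times as much salty eluate, which can lower counting efficiency unless you add enough cocktail.

You can't reliably recover 5PP-IP4 from these two runs, so rerun any leftover extract. Their IP6 and IP7 results should still be usable if the vials stayed clear.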